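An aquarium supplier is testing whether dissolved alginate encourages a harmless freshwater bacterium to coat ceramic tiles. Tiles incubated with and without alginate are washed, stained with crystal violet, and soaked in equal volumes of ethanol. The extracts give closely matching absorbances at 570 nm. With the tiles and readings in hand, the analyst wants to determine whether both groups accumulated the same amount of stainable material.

Ethanol removes a fraction of a biofilm's bound dye, and that fraction can depend on the treatment. Call the bound mass B and the fraction r. The extracted mass is E = rB, so

E(treated) / E(control) = [r(treated) / r(control)] × [B(treated) / B(control)].

A fall in r can thus cancel a rise in B. Replication sharpens E without separating its two factors. To separate them, we must measure the remainder, R = B − E.

Soak every previously extracted tile, however clean it looks, in the same volume of 10% (v/v) acetic acid for an hour, and read at 570 nm against that solvent. If color remains, repeat for all tiles until readings approach the blank.

Using uninoculated tiles from each medium as blanks and separate standards for each solvent, calculate

mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.

The acid masses sum to an estimate of R, giving B = E + R and r = E / B. Report both fractions and a confidence interval for the difference in B. Whether alginate alters r must be measured, and ethanol alone suffices if r is nearly one or equal across groups.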